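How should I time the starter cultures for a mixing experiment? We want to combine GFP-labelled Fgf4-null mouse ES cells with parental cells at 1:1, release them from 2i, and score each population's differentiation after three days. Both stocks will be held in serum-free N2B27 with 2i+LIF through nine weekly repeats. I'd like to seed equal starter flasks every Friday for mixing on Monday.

Equal seeding gives equal harvests only while two lines grow alike. You are expecting that of a knockout and its parent over two months in defined medium. Such expectations usually rest on the gene seeming unnecessary, which is weaker evidence than having counted the cells for that long.

If your green cells lose pace, the later Mondays will find their flask sparse while the parental flask is ready. You could lack cells for the mixture, or mistake an effect of their poor starting condition for a difference in differentiation.

This is a known hazard with Fgf4-null ES cells. Their proliferation can drop severely during long stretches in serum-free 2i+LIF, even though the medium inhibits MEK. We don't know the cause, and the onset has to be measured in your line.

Keep the mutant stock on fibronectin in 2i+LIF supplemented with 10% fetal bovine serum from week one. For so close a comparison, I would keep the parent that way too. Seed each Friday flask according to that line's latest counts, because the mutant may still be somewhat slower. By Sunday morning, wash both and change to serum-free 2i+LIF, so that they have at least a full day without serum. On Monday, count again and mix 1:1.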